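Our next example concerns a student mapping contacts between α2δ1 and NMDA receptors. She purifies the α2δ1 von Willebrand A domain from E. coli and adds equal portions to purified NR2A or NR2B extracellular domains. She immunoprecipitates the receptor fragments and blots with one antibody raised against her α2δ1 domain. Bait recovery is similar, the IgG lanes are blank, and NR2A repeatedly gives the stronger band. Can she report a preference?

The protein she is detecting was made in E. coli. Ordinary expression strains do not add N-linked sugars, and both tubes received the same preparation, so her antibody meets the same unmodified polypeptide in each lane.

Why does that matter? If she had started from brain, her α2δ1 would be a mixture of heavily glycosylated forms. Different partners might collect different forms, and an internal antibody might overlook some. We would then want antibodies to the α2 N terminus and δ1 before believing any preference. Here there are no such pools for the baits to sort, and one validated antibody will do.

So she proceeds in the usual way. She takes an unsaturated exposure, subtracts the IgG background, divides by recovered bait and compares independent binding reactions. If the difference holds, she reports that this domain associates more with the NR2A fragment under her conditions. Keep that claim about the isolated domain, because she has not tested whole proteins in neurons. But yes, her darker band means more bound protein.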